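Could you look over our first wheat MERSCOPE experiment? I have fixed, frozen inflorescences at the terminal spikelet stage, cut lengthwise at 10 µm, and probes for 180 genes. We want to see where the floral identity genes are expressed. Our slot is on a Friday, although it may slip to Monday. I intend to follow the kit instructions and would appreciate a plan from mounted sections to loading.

Make one important change: ignore the instruction to clear until transparent. Wheat can stay visible for days and still image well, most likely because the cell walls remain. You could miss both slots waiting.

Mount spares. Before hybridizing, take a 10× DAPI-channel picture and note the illumination. Bleach in 70% ethanol for 3–8 hours, using repeat pictures at those settings to decide how long to continue. This glow is what competes with your transcripts.

Finish hybridization and embedding by Wednesday, then give one day of proteinase K in clearing buffer at 47 °C. On Thursday, change to buffer without enzyme at 37 °C. A hold of one to four days covers either booking, and visible tissue needs no second digestion.

On the morning itself, check the glow again and bleach for 3 extra hours if it is strong. Stain with DAPI and PolyT, confirm the staining, and load if nuclei are distinct against a reduced background. There is no established cutoff, so save your pictures and compare them with decoded counts, blank rates and marker patterns.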